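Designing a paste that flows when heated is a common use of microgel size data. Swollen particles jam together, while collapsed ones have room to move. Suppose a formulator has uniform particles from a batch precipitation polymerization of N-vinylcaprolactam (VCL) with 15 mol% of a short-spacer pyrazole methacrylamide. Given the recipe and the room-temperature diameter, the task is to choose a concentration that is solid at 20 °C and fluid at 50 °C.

Volume fraction scales with diameter cubed, so the design depends on the hot-to-cold size ratio. Borrowing that ratio from poly(VCL) assumes a shell that may not exist. Rapidly polymerizing monomers whose hydrophobic groups sit near the backbone can keep VCL out. This recipe is likely to give regular spheres of almost pure comonomer, with no collapse to unjam them.

Begin with quantitative proton NMR of dialyzed, dried particles in deuterated chloroform. Multiply the moles of internal standard by the pyrazole-to-standard ratio of per-proton integrals to obtain comonomer moles. Subtract the corresponding mass from the sample mass in grams, and divide by 139.2 to estimate VCL moles, neglecting crosslinker.

Then measure both diameters. Use (d₅₀/d₂₀)³ to scale the volume fraction only if VCL is present and shrinkage is reversible and free of aggregation.

Particles lacking VCL must be replaced. Long-spacer pyrazole methacrylates follow feeds of 5–15 mol%, whereas adding the original monomer about three minutes after initiation gives a partial correction. These expectations rest on few monomers, so analyze each new preparation.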